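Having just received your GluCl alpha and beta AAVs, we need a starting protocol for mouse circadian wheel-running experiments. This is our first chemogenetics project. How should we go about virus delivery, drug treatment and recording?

Start with a small pilot, co-injecting both AAVs and giving a single ivermectin dose about four weeks later. Each cell needs both subunits to be silenced.

1. Once animal and biosafety approvals are in place, check whether your vectors require a Cre line. Store them in single-use aliquots at minus 80 °C.

2. Mix alpha and beta 1:1 by genome copies, aiming for at least 10^12 per mL each. Inject 100 to 300 nL per side at 50 to 100 nL/min, and wait ten minutes before withdrawing. For the suprachiasmatic nucleus, start near 0.4 mm behind bregma, 0.2 mm lateral and 5.7 mm below the skull, refining with dye first.

3. Confirm targeting and co-expression in three mice at four weeks. Then plan on 8 to 12 per group, comparing both subunits against a beta-only or reporter control.

4. After two weeks of recovery, house mice singly with wheels in ventilated, light-tight cabinets. Record in one-minute bins for two weeks in a 12:12 cycle, followed by 10 to 14 days of constant darkness to measure the free-running clock. Stay in 12:12 if you only need daily activity patterns.

5. Pilot ivermectin at 5 mg/kg intraperitoneally, since 2.5 may be too little and 10 can itself keep mice awake, which could distort activity records. The window may differ in your mice, so use the lowest effective dose that leaves running unchanged in controls. Dissolve it in propylene glycol, as it precipitates in saline. At 5 mg/mL, a 25 g mouse needs 25 µL for 5 mg/kg. Tremor, unsteadiness or marked lethargy means stopping and calling your vet.

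6. Give both groups drug and vehicle in counterbalanced order, two weeks apart. Expect onset over hours, a peak at one to two days and recovery in about a week. In darkness, dose under dim red light at the same circadian time, calculated from each mouse's activity onset.

7. Compare activity, rhythm amplitude, period and phase, fitting 7 to 10 onsets before dosing and after washout. Reduced running alone doesn't show that the clock has changed.

Keep cage changes well away from dosing days, since they can shift activity too.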